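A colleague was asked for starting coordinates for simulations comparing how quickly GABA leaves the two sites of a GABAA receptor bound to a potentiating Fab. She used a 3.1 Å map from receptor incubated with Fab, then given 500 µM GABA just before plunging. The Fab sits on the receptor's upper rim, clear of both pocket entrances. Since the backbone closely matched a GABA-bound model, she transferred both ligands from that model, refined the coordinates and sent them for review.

The simulations should wait until each ligand has been justified from the map. A potentiator added first can apparently tilt a subunit it touches and close that subunit's loop C over an empty pocket. GABA arriving later may be kept out despite its concentration. Neither the distant footprint nor the backbone match rules this out, and one of the calculated exit rates could describe a ligand the experiment never located.

1. Recover the exact incubation times. Brief GABA exposure after a slowly dissociating Fab is the case of most concern.
2. List every subunit the Fab touches, including tiny contacts with N-terminal helices. Each β subunit carries the lid of one GABA pocket. Mark a contacted β subunit's pocket as possibly empty, even if it lies on the opposite face, and expect an uncontacted one to fill.
3. Delete the transferred ligands and use a reconstruction refined without symmetry.
4. Choose a contour that shows strong GABA density at the uncontacted site, then inspect the contacted site at that level. Confirm that the surrounding side chains are comparably resolved.
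5. Measure subunit tilt and loop C closure against agonist-bound and antagonist-bound references. Record these separately from occupancy.
6. Prepare matched grids with GABA added before Fab. A closed pocket that is empty only with Fab first supports kinetic exclusion. If it is empty in both, investigate competition, negative cooperativity or poor local resolution.
7. Cross-check with binding and current washout measurements. Tighter Fab binding in GABA shows positive coupling, but does not guarantee occupancy on the grid.
8. Start the two-site simulations from a map that supports both ligands, most likely the agonist-first map.

Evidence for this kind of exclusion is slender, and absent density cannot rule out low occupancy. The reversed preparation tests the prediction before computing time is spent on it.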